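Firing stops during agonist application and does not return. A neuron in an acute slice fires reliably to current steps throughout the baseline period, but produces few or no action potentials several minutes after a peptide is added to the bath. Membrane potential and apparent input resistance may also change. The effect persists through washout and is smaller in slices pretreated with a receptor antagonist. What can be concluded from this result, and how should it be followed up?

The result suggests a receptor-mediated loss of excitability, but it doesn't yet establish the mechanism or a lasting change in the neuron. Peptides often wash out slowly, and a deteriorating recording can look similar. The antagonist is the best evidence for specificity, provided the groups were interleaved and recorded for equally long, but it doesn't show that the receptors are on the neuron.

Start with the existing traces. Hyperpolarization with lower input resistance suggests an opened potassium conductance, and larger steps should restore firing. Depolarization with shrinking, broadening spikes suggests depolarization block, which should ease when current injection restores the baseline voltage. A large leak with a potential drifting toward zero suggests a failing cell or seal. Check access and bridge balance too, since partial resealing can distort both spikes and apparent input resistance.

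Next, interleave peptide and vehicle recordings of equal length, using one cell per slice. Apply a lower concentration for one or two minutes, or puff it locally, then wash for at least 20 to 30 minutes. Compare full firing curves at a matched membrane potential.

If the peptide is a vasoconstrictor, contracting vessels can disturb the recording and mimic inhibition, which neither vehicle nor antagonist controls exclude. Image a nearby vessel and retest at a dose that leaves it unchanged. For endothelin-1, try 200 pM or less, though the limit may differ in your tissue.

Add the antagonist after firing has stopped as well. Recovery implies continuing receptor activation, whereas no recovery leaves tightly bound peptide, sustained downstream signaling or damage.

If vehicle cells also fade, use perforated patch to limit dialysis, or cell-attached recording if they fire spontaneously. Patching fresh cells after treatment and washout tests whether the effect persists independently of prolonged recording.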